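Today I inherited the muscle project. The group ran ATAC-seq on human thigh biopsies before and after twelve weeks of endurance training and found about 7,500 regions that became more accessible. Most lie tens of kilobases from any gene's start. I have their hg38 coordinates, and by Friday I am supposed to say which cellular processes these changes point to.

These peaks arise where transposase can reach DNA, so many of the distant ones will be enhancers. An enhancer can fold past several genes to reach its target. If I go purely by distance, I may credit bystanders and overlook processes like RNA metabolism.

Could I just use regions with documented targets? No, because too many real connections have never been cataloged, and I would lose sensitivity. The essential decision is that an undocumented region still goes to its closest gene.

I'll start by giving anything within 5 kb of a start site to the closest gene. Next I'll collect DNase sites and CAGE enhancers from many cell types and cut out those promoter windows. I won't widen the elements to 1 kb, which is much likelier to worsen the result than improve it.

Each element gets every target supported by a direct ChIA-PET contact, correlated CAGE expression or correlated DNase signal. Then I'll fill all the remaining genome by closest start site and verify that no peak is orphaned. Since genes will own unequal lengths of DNA, I'll test with Poly-Enrich, which corrects for that.

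I'm less sure of the benefit for accessibility changes than for factor binding, but I can check the map on public ChIP-seq. Each factor's GO biological processes of 15–2,000 genes will be positives, against as many size-matched, unrelated negatives. I'll call terms at FDR < 0.05 and average F1 = 2TP/(2TP + FP + FN) across ten negative samples. A paired Wilcoxon test against distance alone, on the same peaks, followed by confirmation on reserved factors, will show whether it helps.

That score is an imperfect proxy and favors broad coverage. On Friday I'll present processes, and leave claims about single enhancers until we have stronger evidence from muscle.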